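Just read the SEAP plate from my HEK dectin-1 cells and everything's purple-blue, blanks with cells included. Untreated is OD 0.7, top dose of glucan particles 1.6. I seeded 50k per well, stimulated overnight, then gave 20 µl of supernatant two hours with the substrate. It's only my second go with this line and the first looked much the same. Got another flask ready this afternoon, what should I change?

Most likely you're overdeveloping basal SEAP from too many cells. This afternoon:

1. Seed 25k and 12.5k per well, each with untreated and top-dose wells. Use fresh medium and rinse off the old, which carries accumulated SEAP.
2. Use heat-inactivated FBS and include cell-free medium wells, since serum has its own phosphatase.
3. Tomorrow, add 5 and 20 µl of supernatant to substrate (200 µl total). Read at 620–655 nm after 15, 30 and 60 minutes, choosing the best fold induction with untreated around 0.1–0.2.

If medium alone turns blue, heat supernatants at 65°C for 15 minutes, which spares SEAP. If substrate alone does, remake it. If only wells with cells stay high, test for mycoplasma and thaw an early vial, keeping it below 80% confluence.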